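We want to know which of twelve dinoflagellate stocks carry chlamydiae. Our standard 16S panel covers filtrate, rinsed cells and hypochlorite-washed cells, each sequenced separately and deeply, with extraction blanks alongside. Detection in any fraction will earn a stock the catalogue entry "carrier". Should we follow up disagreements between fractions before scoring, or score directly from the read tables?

Reagent contamination is the obvious fear in a detection survey, but your blanks will let you recognise it.

What catches my eye is a destructive wash ahead of a measurement, since losses from such washes are easily mistaken for evidence of position. A bacterium that lives within algae can sink from roughly a third of reads to below 5% after bleaching, perhaps through damage to internal DNA or removal of an abundant external stage.

To mislead you, though, that drop must feed into your conclusion, and you count detection in any fraction. A taxon found in rinsed cells makes the stock a carrier even if bleach erases it entirely, and "carrier" claims no location. Score directly from the tables.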